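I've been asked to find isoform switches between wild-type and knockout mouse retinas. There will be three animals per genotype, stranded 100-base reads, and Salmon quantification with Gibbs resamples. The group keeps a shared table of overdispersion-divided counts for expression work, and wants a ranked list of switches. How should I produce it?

I would be inheriting numbers adjusted for one model, with a free choice of the next. Such adjustments needn't transfer, since models make different assumptions about their input. If I gave this table to satuRn, false hits could climb the list, probably because unequal divisors disturb the transcript shares and gene totals that it models. With three animals it would also call next to nothing, and we might decide that the knockout leaves splicing alone.

So satuRn would need raw estimates and more mice. Division barely helps DRIMSeq, but does help DEXSeq, limma and edgeR. I'll take the divided counts into edgeR 4.6 or later, filter and normalise them, fit with glmQLFit, and run diffSplice, avoiding the older diffSpliceDGE. That should give far more power with false discoveries controlled. Since other labs' results are mixed, I'll check that ambiguous transcripts rejoin the dispersion trend, and that the P-values are flat apart from a peak near zero.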